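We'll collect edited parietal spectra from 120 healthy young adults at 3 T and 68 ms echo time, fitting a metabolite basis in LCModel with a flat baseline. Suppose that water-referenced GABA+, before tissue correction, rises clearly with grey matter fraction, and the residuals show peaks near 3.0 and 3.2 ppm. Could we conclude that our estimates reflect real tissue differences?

Leaving a contribution out of a model can corrupt what remains, much as ignoring a polymer film's sliding makes its fitted viscosity too small. With macromolecules left out, some fits probably widen GABA over both them and the unrelated 3.2 ppm feature, producing neat residuals and weaker tracking of individuals.

But the fit has to take up that feature for this to happen. Flat-baseline LCModel largely excludes it under your conditions, and follows tissue composition about as well as fuller models. Your residual peaks would be the signal it left alone.

So yes, draw the usual conclusion. Keep the fits, label the estimates GABA+, and report the grey matter correlation with its confidence interval.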